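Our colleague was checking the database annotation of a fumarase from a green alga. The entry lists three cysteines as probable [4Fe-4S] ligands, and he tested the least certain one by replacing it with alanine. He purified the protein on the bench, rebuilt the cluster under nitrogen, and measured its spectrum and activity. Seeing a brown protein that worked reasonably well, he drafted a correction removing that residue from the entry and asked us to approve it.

The correction should wait, because a true ligand could give these same observations. Supplying excess iron and sulfide can fill a damaged site, so that absorbance looks normal and only about a third of the activity is lost. This behavior is not well surveyed across enzymes, but his experiment cannot exclude it.

He should prepare variant and wild type again, expose them to air equally, and read both as soon as they elute. Dividing the variant's A410/A280 by that of the wild type estimates relative occupancy. He should then reconstitute, desalt and remeasure at matched concentrations. Recovery from a low starting value would show that his preparation had concealed a defect.

He should also complete the set of single, double and triple replacements, verifying that they fold. If removing the disputed cysteine sharply worsens each of the other singles, that supports keeping the annotation. The reconstituted triple provides his best estimate of background color and activity. Until then, the entry should continue to say "probable."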